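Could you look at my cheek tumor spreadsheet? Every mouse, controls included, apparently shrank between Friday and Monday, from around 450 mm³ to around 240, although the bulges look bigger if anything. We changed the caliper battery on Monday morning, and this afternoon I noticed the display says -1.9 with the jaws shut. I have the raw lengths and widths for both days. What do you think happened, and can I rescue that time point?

The caliper almost certainly lost its zero at the battery change, making every Monday reading 1.9 mm too short, and you can very likely rescue the time point. The numbers fit: using length × width² / 2, a 10 × 9.5 mm tumor is 451 mm³, but it would read as 8.1 × 7.6 mm, or 234 mm³.

- Before rezeroing, photograph the display with the jaws clean and shut. Then measure gauge blocks or drill bit shanks of about 5 and 10 mm, closing the jaws between readings. Both should read 1.9 mm low every time.
- If they do, add 1.9 mm to each of Monday's raw lengths and widths and recalculate the volumes. Don't add a fixed volume or scale by one factor, because the error depends on tumor size.
- Leave Friday's values alone, and correct any other readings taken since the battery change, provided nobody rezeroed in between.
- Keep the original values, put the corrections in new columns, and record the reason in your notebook and methods.

Expect the corrected average to be around 460 mm³, which is close to Friday's. If the bulges really are bigger, that is less growth than you would expect, so rezero and remeasure the mice today or tomorrow. Corrected Monday values should sit plausibly between Friday's and the new ones, allowing for ordinary measurement noise.

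If the offset wanders, or you can't establish that it applied to the whole session, treat Monday as missing for every mouse and use the fresh measurements under their actual date. A mixed model of log volume handles the uneven spacing well. A wandering zero also means trying another battery or replacing the caliper.

Check the corrected sizes against your humane endpoints today, since the low readings could have hidden a mouse that has reached its limit, and revisit any size-based treatment decisions. From now on, close the jaws and confirm zero before each cage.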